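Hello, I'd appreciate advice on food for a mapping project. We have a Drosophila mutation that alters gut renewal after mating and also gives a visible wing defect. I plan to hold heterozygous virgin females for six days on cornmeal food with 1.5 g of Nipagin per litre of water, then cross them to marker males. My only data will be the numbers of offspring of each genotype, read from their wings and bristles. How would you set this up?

Your usual food will do. Virgin Drosophila females' vials repeatedly develop a mucous film on one facility's preserved medium, and that could bias comparisons of the females' own gut renewal. Your measurements are offspring genotypes, so there is no virgin gut baseline to distort.

Collect the virgins, hold them for six days, and add the marker males. Remove the parents before the next generation emerges, then score the offspring. Divide recombinants by total offspring for each marker interval, and map the mutation in the normal way.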